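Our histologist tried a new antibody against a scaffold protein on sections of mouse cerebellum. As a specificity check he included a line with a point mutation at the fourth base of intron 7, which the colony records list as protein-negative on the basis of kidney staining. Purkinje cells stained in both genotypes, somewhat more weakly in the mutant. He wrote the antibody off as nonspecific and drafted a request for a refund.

He should hold the request, because a perfectly specific antibody could give this picture. The mutation lies outside the two nearly invariant donor bases and removes no coding sequence. Neurons may splice some transcripts correctly, or skip an exon in frame and keep the epitope, even if kidney makes nothing detectable. Some staining in an untested tissue is what he should have planned for.

The deciding control is cerebellum from a validated deletion null. He should process it alongside wild-type and point-mutant sections, with identical fixation, staining and microscope settings. If the deletion is dark while the other two stain, the antibody is detecting residual protein and the line is leaky in cerebellum. If Purkinje cells stain in all three, cross-reactivity is likely and his complaint stands.

Should the line prove leaky, the deletion becomes the negative control for future staining. That outcome would not reveal whether the remaining protein works, or whether the kidney result reflects different splicing or a less sensitive assay. Staining kidney in the same batch would help with the latter question.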